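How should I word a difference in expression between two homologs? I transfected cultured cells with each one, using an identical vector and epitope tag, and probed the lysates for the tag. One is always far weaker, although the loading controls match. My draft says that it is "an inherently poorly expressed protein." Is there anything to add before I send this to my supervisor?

**Best answer:** Bands like yours are the joint product of a coding sequence and the vector around it. One backbone can suit one homolog and severely limit another, so keeping it constant does not remove its influence. Even a large gap may close elsewhere.

Before writing "inherently," put both inserts into a second vector whose 5′ untranslated region differs, leaving tags and Kozak sequences alone. Run the four combinations together and calculate weak/strong signal within each vector after correcting for loading. A ratio that moves toward one undermines your sentence, whereas a persistent gap makes it more plausible. Meanwhile, restrict your claim to the vector and cells tested.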